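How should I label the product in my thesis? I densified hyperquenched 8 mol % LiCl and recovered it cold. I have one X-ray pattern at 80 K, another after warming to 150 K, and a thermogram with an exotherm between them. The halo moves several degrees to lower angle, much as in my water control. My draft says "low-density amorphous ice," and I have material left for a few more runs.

Best answer: Hold off on that label. Once a compressed, solute-dominated glass becomes mobile, it expands and releases heat, so its endpoints can resemble water's without any polyamorphic transition. For now, report the shift and provisionally attribute it to relaxation, given your composition and route.

Spend the remaining material on finding out whether the dense state has its own glass transition. Take it to 175 K at 1.9 GPa, release to 0.15 GPa at 140 K, and quench. Run it at 30 K/min to just after the exotherm, short of crystallization, give it 30 minutes at 128 K, then cool and repeat.

An initial transition around 120 K argues for polyamorphism, whatever size the rescan step has. If that is missing and both runs show one big step around 140 K, check for steady halo drift at 2 K intervals. When both agree, write that the densified glass relaxes continuously toward its ambient-pressure structure.

Not every lab finds the same behavior, so verify the signatures with water and concentrated LiCl on your instrument.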